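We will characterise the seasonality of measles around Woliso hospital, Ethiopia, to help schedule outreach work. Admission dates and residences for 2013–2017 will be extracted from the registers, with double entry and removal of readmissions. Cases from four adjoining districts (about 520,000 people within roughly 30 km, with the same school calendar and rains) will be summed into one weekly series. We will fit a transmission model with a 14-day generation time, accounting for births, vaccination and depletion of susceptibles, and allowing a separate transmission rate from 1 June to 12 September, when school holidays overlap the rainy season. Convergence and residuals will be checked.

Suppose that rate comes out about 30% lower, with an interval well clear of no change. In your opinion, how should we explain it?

The best explanation is a real seasonal fall in transmission, plausibly because children mix less when schools close and rain limits travel. The two coincide, so the estimate describes their combined effect.

Summing districts could distort the pattern if their epidemics ran independently or followed different seasons. These districts, however, adjoin within about 30 km and share a calendar and climate, so their outbreaks should be closely linked. Local lags of a few weeks would mostly blur the contrast, and would be unlikely to create a dip in the same window across five years. The model also allows for epidemics fading as susceptibles run out. I would schedule vaccination outreach to finish before schools reopen in September.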